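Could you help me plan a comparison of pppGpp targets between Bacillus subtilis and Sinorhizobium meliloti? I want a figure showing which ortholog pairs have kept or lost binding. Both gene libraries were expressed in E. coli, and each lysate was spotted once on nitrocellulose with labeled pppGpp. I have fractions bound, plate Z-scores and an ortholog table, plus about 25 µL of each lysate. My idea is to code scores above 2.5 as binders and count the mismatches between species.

Each spot records probe held by everything in a lysate, including the host's GTP-binding proteins. Its Z-score also depends on its neighbors, since overexpressed GTPases can broaden the plate's distribution. A selective binder could therefore pass in one library while its equally capable ortholog fails in the other. Your figure would call that an evolutionary loss.

Use the remaining lysate for a full second pass of both libraries with unlabeled GTP, ahead of any plain repeats. GTP should occupy shared sites and let selective proteins stand out. The present negatives must be included, because that is where false losses lie.

Start with three controls: vector alone, a GTPase and an established selective binder. Check that 100 µM GTP reduces binding in the first two and leaves the last well separated. Adjust the dose if it does not.

Next, match your first run apart from the competitor. A suitable reaction combines 10 µL lysate with 10 µL of about 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with GTP at 100 µM. After 10 minutes at room temperature, spot about 2 µL.

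Fraction bound is (inner signal − inner area × outer-ring signal per area)/total signal. Convert it to Z using the mean and standard deviation of that plate in that condition, without added controls. Count a protein as a candidate if either score exceeds 2.5.

Then label each ortholog as detected with GTP, detected only without it, or undetected. The first class may be selective, while the second probably binds both nucleotides. Review raw fractions, as shrinking variance can itself raise a score.

Finally, purify both partners of any mismatch you will emphasize and measure binding curves with cold competitors. The extra pass has little validation and may still miss binders, so write "undetected" until those measurements justify "lost."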